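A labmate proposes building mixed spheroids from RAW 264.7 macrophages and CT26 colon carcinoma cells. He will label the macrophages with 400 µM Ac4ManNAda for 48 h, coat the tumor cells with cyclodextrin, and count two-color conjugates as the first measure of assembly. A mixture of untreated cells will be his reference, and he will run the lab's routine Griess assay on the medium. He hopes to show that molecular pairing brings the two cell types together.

The reference mixture needs to change, because it differs in macrophage state as well as surface chemistry. At this dose, Ac4ManNAda alone increases CD11b and drives CD86, F-actin and migration about as high as 100 ng/mL LPS does in 24 h. More conjugates could therefore form without any pairing. A negative Griess result would offer no reassurance, as this activation produces no nitric oxide response in the day after labeling.

The essential revision is to draw all macrophages for the assembly test from a single labeled pool. He should mix them 1:1 for 4 h with each of the following:

1. Unmodified CT26 cells will show what the activated macrophages capture unaided.
2. CT26 cells treated with 50 µM DSPE-PEG2000-β-CD for 2 h will show capture with pairing available.
3. Identically coated cells, pre-blocked with excess amantadine, will show how much of the increase can be competed away.

He should also characterize the macrophages without cyclodextrin. Alongside labeled and solvent-matched cultures, he needs 48 h treatments with 400 µM amantadine for the tag and 2 mM ManNAc for the poorly absorbed sugar, followed by CD11b and CD86 staining. A CD11b increase with amantadine but not ManNAc separates the two, provided both keep MTT at 70% of untreated or above. The labeled culture will read about a third lower in MTT because it grows more slowly, without dying.

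A further culture with 400 µM Ac4ManNAc will test for stress from an acetylated sugar. A response there would mean that abandoning adamantane might not solve the problem. The labeling stock also needs an endotoxin test.

Two-color events include both adhesion and engulfment, so he should call them association. With these revisions he can proceed, attributing the blockable association above the first group to pairing and noting that incomplete blocking makes the figure conservative.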